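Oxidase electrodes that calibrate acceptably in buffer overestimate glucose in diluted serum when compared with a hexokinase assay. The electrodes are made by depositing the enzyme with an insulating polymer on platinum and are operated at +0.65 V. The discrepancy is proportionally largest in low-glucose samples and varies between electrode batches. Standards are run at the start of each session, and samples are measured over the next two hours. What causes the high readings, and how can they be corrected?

The likeliest cause is direct oxidation of serum ascorbate, urate and any acetaminophen at the platinum. At +0.65 V, whatever leaks through the polymer adds a current unrelated to glucose, which matters most in low samples. Differences in film quality or enzyme loading explain the batch variation.

To confirm this, measure serum on an enzyme-free electrode coated with the same polymer, and challenge the sensors with 0.1 mM ascorbate, 0.4 mM urate and 0.2 mM acetaminophen, each diluted like a sample. Also rerun a standard and buffer blank after two hours. A raised blank indicates baseline drift or carryover, while a growing interferent response indicates film deterioration. Protein fouling and enzyme loss during the session would usually give low readings.

I would correct it in this order:

1. Improve the barrier. Clean the platinum thoroughly, use fresh monomer, and deposit until the current levels off. Poly(m-phenylenediamine), grown from about 5 mM monomer at +0.7 V versus Ag/AgCl for 15 minutes, is a good choice, with enzyme crosslinked on top. A thin Nafion layer helps against ascorbate and urate but does little against neutral acetaminophen.
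2. Subtract the remaining interference with a blank electrode, ideally containing albumin in place of enzyme. Match the pair by their interferent responses, since their permeabilities will differ.
3. Screen every electrode, rejecting those whose response to the mixed interferents exceeds about 5% of your lowest glucose signal. If they fail because the glucose signal is weak and you entrap the enzyme in o-phenylenediamine, check the monomer concentration, since a dilute bath can seal well yet trap little enzyme. This doesn't hold in every setup, so compare your recipe with 300 mM on a few electrodes.
4. Run a blank and standard every five to ten samples, with a low-glucose serum control. Let glucose stocks stand overnight, because freshly dissolved glucose is short of the beta anomer and makes samples read high.

Further dilution will not help, since glucose and interferents fall together, and standard addition cannot remove an additive bias. If the error persists, switch to Prussian blue and detect peroxide near 0 V. Validate against hexokinase on samples measured at the same time, especially at the low end.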